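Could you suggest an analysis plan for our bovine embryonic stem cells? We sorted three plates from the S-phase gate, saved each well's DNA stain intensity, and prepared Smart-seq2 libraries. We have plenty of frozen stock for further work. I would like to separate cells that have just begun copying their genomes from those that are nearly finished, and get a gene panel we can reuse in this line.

The usual route is Seurat's default scoring, but it assigns G1 without positive evidence. It can call over half of S-phase mouse embryonic stem cells G1, while its occasional S and G2/M calls indicate early and late S. Whether cattle behave similarly is uncertain, so compare the labels with your saved intensities, and stage these plates by intensity.

For the panel, sequence DNA and RNA from the same fresh cells, compute the percentage of genomic bins replicated, and keep genes that track it. Another cell system's panel is unlikely to transfer well.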